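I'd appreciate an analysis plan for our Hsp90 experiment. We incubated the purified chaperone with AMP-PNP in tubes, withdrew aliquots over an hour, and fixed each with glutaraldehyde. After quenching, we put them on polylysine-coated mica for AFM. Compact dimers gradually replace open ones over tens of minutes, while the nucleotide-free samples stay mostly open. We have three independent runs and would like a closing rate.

You can fit the images you already have. Polylysine becomes a concern when a protein must change shape while attached, because tight binding can delay its response. Your dimers reacted in solution and were fixed before touching mica, so the coating could not have set their pace.

Classify particles as open or compact with the sample labels hidden. For each run, fit the compact fraction against fixation time using f(t) = f₀ + A(1 − exp(−kt)), and inspect the residuals. Report the mean and spread of k as an apparent closing rate, alongside the nucleotide-free controls.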